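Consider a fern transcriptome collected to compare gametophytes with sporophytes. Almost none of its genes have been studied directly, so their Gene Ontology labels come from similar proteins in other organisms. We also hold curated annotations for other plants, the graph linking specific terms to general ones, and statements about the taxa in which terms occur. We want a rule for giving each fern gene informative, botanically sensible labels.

A curated annotation arises when someone matches an observation to a term. Taxon constraints are written separately, sometimes with animals in mind. A valid plant term can consequently descend from, or regulate, a forbidden one, and deletion propagated downward will destroy it.

Evidence, however, generalizes upward. Let E contain the experimentally supported terms of all green plants, since ferns alone supply too few, and let O contain plant-only terms. The allowed set is

A = E ∪ O ∪ ancestors(E ∪ O).

A constraint violation within A shows disagreement without showing which source is wrong. Each therefore requires inspection. Preserve real plant processes, remove apparent predictions coded as manual evidence, and recalculate A.

A predicted term outside A may still be right at a more general level. Since each upward step loses detail, stop at the first member of A on every path. Record these terms as hypotheses beside the original.

By construction, A can omit valid unannotated functions and admit animal ancestors, so audit both. Nothing here proves greater accuracy, which requires a test on held-out experimental annotations.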